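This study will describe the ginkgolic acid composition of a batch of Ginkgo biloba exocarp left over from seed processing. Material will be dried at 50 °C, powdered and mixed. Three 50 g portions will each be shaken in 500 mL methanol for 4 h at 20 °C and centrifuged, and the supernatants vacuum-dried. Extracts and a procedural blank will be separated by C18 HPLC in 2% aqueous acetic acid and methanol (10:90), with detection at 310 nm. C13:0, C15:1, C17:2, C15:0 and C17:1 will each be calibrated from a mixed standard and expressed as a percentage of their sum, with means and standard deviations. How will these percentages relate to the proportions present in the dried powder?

My first question is whether the methanol could run out of capacity and favour the more soluble homologues. If I take ginkgolic acids as roughly 5% of dry exocarp, each portion holds about 2.5 g, giving 5 mg/mL. That should be comfortably soluble, even for the saturated members, which make up only part of the total. All five share a salicylic acid head and differ by at most four carbons and two double bonds, so I expect little sorting.

Could four hours be too short? For particles of roughly 0.2 mm radius and a hindered diffusion coefficient near 10⁻¹¹ m²/s, I estimate an hour or less for equilibration. Perhaps 10 to 20% of the liquid stays in the pellet, but it has the supernatant's composition, so that loss cancels in the percentages. To move a component from 50% to 45%, its recovery would have to be about 18% lower than the others', which seems unlikely for such similar compounds.

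I also wonder about losses while removing the solvent. These acids are essentially involatile, and appreciable decarboxylation needs much more heat than ordinary vacuum drying supplies. Any change during the initial 50 °C drying is already part of the powder being described.

I therefore expect the percentages to closely match the proportions of these five acids in the dried powder, with individual calibration accounting for differences in detector response. That holds even though a single extraction will not recover their entire mass.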